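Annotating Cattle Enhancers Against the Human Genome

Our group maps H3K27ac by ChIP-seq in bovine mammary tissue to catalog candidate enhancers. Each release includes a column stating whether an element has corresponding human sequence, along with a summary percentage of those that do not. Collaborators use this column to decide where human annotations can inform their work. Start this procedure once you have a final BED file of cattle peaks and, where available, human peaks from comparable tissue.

1. Download both the cattle-to-human chains and the Ensembl EPO mammalian alignment. Their pipelines anchor and filter matches differently, so each finds regions that the other loses. Do not substitute a multiple alignment built from those chains, because it will share their blind spots.
2. Give each peak an identifier and convert coordinates so that the assemblies match. Otherwise, version differences can masquerade as missing sequence.
3. Run liftOver with minMatch set to 0.1. This admits partial matches, but treat the failures as unresolved. Sequence absent from the chains stays unmapped at any threshold.
4. Look up the complete peak list in EPO. Score a success when at least one cattle base aligns to a human base. Lying inside an alignment block is insufficient, because the human row may contain only gaps there.
5. Mark a peak alignable if either source succeeds, and enter "not alignable by either method" only when both fail. This is the most important step, since either source alone inflates the missing category.
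6. Calculate that category's fraction as 1 − (A + B − C)/N. Here A counts liftOver successes, B counts EPO successes, C counts shared successes, and N counts all peaks. Never substitute a fixed correction, because evidence on the size of the gain is limited and may not carry over to cattle enhancers.
7. If human peaks are available, label mapped regions that overlap one as conserved. Keep aligned but unmarked regions in their own category, since their sequence is still present.
8. Record the counts for both sources, each alone, and neither, because similar success rates can hide different memberships. Verify that shared placements agree and review flanking genes for a sample of rescued peaks, as merging sources also merges their errors.
9. Repeat downstream comparisons with a higher aligned-base minimum to see whether marginal matches drive any conclusion.
10. If only chains are available, use the label "not mapped by liftOver" and warn collaborators that it probably overcounts non-alignable elements.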